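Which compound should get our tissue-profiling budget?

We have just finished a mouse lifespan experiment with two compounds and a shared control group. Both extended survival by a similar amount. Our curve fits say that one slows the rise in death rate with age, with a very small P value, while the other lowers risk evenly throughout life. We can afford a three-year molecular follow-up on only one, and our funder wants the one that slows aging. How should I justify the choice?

Best answer: You cannot yet choose on that basis. The division of a survival benefit between Gompertz slope (how fast mortality rises) and baseline hazard can change sharply between cohorts, even when it is highly significant and the hazard ratio repeats. The estimates compensate, so extra early deaths among treated mice can resemble slower aging. How often labels fail is unknown.

Either choose on hazard ratios and survival curves, or first test both compounds in an independent cohort. Fit each cohort separately, and claim slower aging only if the slope effect returns with similar direction and size.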